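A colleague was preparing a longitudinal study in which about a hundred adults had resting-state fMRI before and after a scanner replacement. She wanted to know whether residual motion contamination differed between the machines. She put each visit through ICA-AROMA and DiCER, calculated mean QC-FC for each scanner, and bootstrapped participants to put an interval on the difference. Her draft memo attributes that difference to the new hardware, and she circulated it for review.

Each of these scores is the end of a chain that begins with a randomly initialized ICA. The start affects which components are removed, and DiCER enlarges the discrepancy by fitting to the leftovers. Identical scans from a cohort this large can thus yield means about 0.1 apart. Her difference could arise without any hardware change, and resampling people cannot expose that.

She should process both visits about ten times, with distinct logged seeds and otherwise unchanged inputs and settings. After confirming that the decompositions vary, she should take each through newly estimated tissue regression and DiCER, then filtering and connectivity. Every repetition gets its own signed mean and median absolute QC-FC.

The memo should show the mean and range for each scanner. Little is known about how this spread varies with acquisition, so neither machine can stand in for the other. If the ranges overlap, their order depends on the run. She can then apply her paired bootstrap to the run-averaged difference, remembering that scanner and visit are confounded.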